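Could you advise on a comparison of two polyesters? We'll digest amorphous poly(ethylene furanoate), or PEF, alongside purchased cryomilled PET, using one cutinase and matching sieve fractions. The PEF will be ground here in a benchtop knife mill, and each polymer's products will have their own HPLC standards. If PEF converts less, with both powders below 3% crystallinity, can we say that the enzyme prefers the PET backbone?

Unequal detector responses would ordinarily be the first objection, but your separate standards answer it.

The harder problem is that your materials differ in mechanical history as well as chemistry. Processing can restrict chain movement without producing crystals, and the resulting resistance is easily mistaken for a property of the molecule.

Grinding PET can replace mobile amorphous material with a less degradable rigid amorphous form at almost constant crystallinity, probably through frictional heat. I can't say that PEF does likewise, but if it does, your knife mill would handicap it and create an apparent preference for PET.

So first establish that each powder still matches its own starting resin in both amorphous fractions. Obtain unground samples of each, and run triplicate first-heating DSC scans with heat capacity calibrated. The height of the glass-transition step, divided by the fully amorphous value, gives the mobile fraction. Use 0.405 J/(g·K) for PET and PEF's own value for PEF. Subtract the mobile and crystalline fractions from one to find the rigid share. If that has grown at the expense of the mobile share, mill again with liquid-nitrogen cooling and recheck before comparing digests.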